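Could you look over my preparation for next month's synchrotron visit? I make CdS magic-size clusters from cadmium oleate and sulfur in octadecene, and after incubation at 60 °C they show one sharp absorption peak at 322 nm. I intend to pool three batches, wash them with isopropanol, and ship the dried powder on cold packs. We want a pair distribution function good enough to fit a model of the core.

Remake the clusters with phenylacetic acid replacing oleic acid in the cadmium precursor. Washing can turn some oleate clusters into ordinary quantum dots, making your fitted core look too large and ordered. Phenylacetate appears to survive better, but results vary between labs, so check an aliquot after each wash and after drying for peak shifts or new absorption at longer wavelengths.

Rethink the cold packs, too. Even powder can switch to the 311 nm isomer at 15 °C and back at 50 °C. Dry quickly, test your shipping and measurement temperatures beforehand, and repeat the spectrum after scattering.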